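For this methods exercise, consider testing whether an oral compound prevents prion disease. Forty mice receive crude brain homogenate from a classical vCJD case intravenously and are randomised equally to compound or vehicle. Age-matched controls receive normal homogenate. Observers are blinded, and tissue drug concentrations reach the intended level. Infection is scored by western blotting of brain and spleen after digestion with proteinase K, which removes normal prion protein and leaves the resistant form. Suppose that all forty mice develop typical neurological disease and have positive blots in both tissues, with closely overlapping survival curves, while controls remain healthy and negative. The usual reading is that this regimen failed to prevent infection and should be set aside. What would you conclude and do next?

The negative reading would be wrong if the endpoint misreported infection or the challenge concealed useful protection.

Residual inoculum could produce a positive blot, particularly in spleen, which captures injected particles. However, only a small fraction of an intravenous dose reaches the brain, and disease takes many months to emerge. Positive brains together with typical illness indicate replication. A reaction to crude brain material also fails as an explanation, since recipients of normal homogenate stayed healthy. Proteinase K can destroy sensitive forms of abnormal prion protein, but that would undermine a negative blot, and every challenged mouse was positive.

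An overwhelming challenge deserves more thought. If each mouse received a hundred infectious doses by this route, a compound blocking ninety percent would leave ten, and almost every animal would still succumb. The proportion infected therefore saturates. Survival time generally remains informative, however, because it is a known property of rodent prion disease that a tenfold lower dose lengthens incubation by days to weeks, often around a tenth. Sustained slowing of replication should be more obvious still, since a twenty percent lower rate would stretch a 200-day growth phase to 250 days. With twenty mice per arm, closely overlapping curves argue against a large effect of either kind. Incubation can flatten at very high doses, so a modest reduction in initial infection could escape notice, but nothing observed points to one.

Inadequate delivery is unlikely because tissue concentrations reached their target, and randomisation with blinding leaves little room for bias. Drug-resistant prions might have been selected, but resistance arising quickly enough to leave survival unchanged would itself be a failure of the regimen.

None of these alternatives gives good reason to rescue it. Clinical disease, both tissues and survival agree, and zero protected mice out of twenty makes a true protection rate above about fifteen percent unlikely under these conditions. The conclusion, held with high confidence, is that this regimen failed to prevent infection after intravenous vCJD challenge. It should be reported and set aside without further experiments.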